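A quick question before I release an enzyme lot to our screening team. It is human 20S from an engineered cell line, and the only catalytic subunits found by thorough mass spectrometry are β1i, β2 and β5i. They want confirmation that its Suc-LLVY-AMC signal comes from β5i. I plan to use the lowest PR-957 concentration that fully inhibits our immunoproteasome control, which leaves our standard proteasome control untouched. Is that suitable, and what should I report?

Yes, go ahead. That dose can fall short when β1–β2–β5i proteasomes are present, because they appear to need more PR-957 and their leftover activity gets read as β5. Your lot has no β1, so it cannot contain them. It is the β1i–β2–β5i form, for which calibration on immunoproteasome is appropriate.

Assay the lot and both controls at matched enzyme concentration and pre-incubation, and report I = 1 − treated rate/vehicle rate for each. If the lot is inhibited as completely as immunoproteasome, attribute its signal to β5i and release it.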